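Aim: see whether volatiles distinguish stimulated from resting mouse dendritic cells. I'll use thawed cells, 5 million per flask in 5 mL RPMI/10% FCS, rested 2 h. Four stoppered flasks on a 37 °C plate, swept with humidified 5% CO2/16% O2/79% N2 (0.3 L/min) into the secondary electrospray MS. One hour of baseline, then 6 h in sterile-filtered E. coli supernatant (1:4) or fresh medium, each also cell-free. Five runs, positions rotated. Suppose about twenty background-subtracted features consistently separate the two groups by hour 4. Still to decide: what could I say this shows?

I first wonder whether the plate and gas could be killing the cells. They supply warmth, adequate oxygen, the CO2 that RPMI needs and humidity to limit evaporation, which is essentially an incubator. Seven hours at a million cells per mL is undemanding. Some thawed cells will die, but both groups share that history, along with the stoppers and any residual DMSO. For death to drive the separation, it would need to be substantially greater with supernatant by hour 4. That seems unlikely with an ordinary laboratory strain, and endpoint viability would confirm it.

Then I consider what the supernatant does besides stimulate. It brings bacterial volatiles and spent broth, and could shift pH and therefore the release of acids and amines. The matching cell-free flask accounts for most of that. It cannot account for cells consuming or converting bacterial compounds, which could explain some features. I would look hardest at those already abundant in cell-free supernatant. Still, that much bacterial material should strongly activate dendritic cells, whose metabolism changes within hours, so a real response is entirely plausible.

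I could say that headspace volatiles reproducibly distinguish dendritic cells stimulated with E. coli supernatant from resting cells within four hours, in a cell-dependent way that is unlikely to reflect death in the apparatus. I would not call the features twenty identified metabolites or general activation markers, since several may be ions of one compound or be specific to this stimulus. That broader claim would need identification and a purified LPS comparison with CD86 or cytokine measurements.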